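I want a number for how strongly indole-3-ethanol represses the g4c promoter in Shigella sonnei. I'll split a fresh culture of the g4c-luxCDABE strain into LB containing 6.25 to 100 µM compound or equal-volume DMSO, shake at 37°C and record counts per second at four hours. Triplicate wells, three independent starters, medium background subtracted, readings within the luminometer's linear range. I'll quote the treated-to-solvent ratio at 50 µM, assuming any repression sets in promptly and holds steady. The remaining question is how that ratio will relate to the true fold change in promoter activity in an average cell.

If my ratio turned out wrong despite clean blanks, matched DMSO and linear readings, where would the error have entered? Counts per second reflect cell number, reporter per cell and light per unit of reporter, and I only want the middle term.

My first suspect would be growth, since I'm not dividing by cell density. To mimic twofold repression, the compound would have to halve the population at four hours. But 50 µM is only about 8 µg/mL, and simple indoles of this kind generally need concentrations approaching the millimolar range to slow enteric bacteria much. In LB, I'd expect a density difference of a few percent at most. An OD600 reading at harvest would confirm that.

Next I'd consider luciferase made before treatment, which keeps glowing after transcription falls. A fresh culture with room to grow should manage roughly four to six doublings, leaving inherited reporter at around 2 to 6% of the control's final amount, or less with turnover. A true ratio of 0.50 would then read about 0.51 to 0.53. That would matter for near-complete repression or a very dense starting culture, but hardly for a moderate effect.

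Finally, the light reaction needs oxygen, reduced flavin and aldehyde, so the compound could dim it directly or through metabolism. Equally shaken cultures at similar densities should have similar supplies, and I have no particular reason to expect substantial enzyme inhibition at this dose. A constitutive lux strain would reveal it.

With prompt, steady repression, I expect the treated-to-solvent ratio at 50 µM to approximate the true fold change in mean promoter activity per cell. I'd read a ratio of 0.5 as about twofold repression.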